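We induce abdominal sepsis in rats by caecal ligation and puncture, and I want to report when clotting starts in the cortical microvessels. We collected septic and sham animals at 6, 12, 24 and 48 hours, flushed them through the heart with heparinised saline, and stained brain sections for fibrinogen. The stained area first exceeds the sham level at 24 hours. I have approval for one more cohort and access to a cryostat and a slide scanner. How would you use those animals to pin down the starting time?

Use them to examine brains that have not been flushed. Early coagula can drift, attach loosely and dissolve. Saline carries such material away, and heparin suppresses clotting, so your 24-hour result dates deposits that were lodged firmly enough to stay. Onset may be earlier. Your shams cannot expose the loss because they had little to lose.

Live imaging would be the most direct test, but you can proceed with your equipment.

1. At each time, assign septic and sham rats to both perfused and unperfused groups. Give no heparin pretreatment.
2. For the unperfused groups, decapitate under deep anaesthesia, then promptly remove and halve the brain. Immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection.
3. Keep the delay from death to fixation the same for every rat, since blood also clots after death.
4. Count discrete aggregates confirmed by a fibrin-specific or platelet stain. Total fibrinogen area will mislead because retained plasma stains too.
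5. Set thresholds on the unperfused shams. Compare each preparation with its own shams, using one value per rat.
6. Report the first detectable coagula and the first perfusion-resistant deposits as separate times. If the 6-hour group is already positive, you will need to sample earlier.

An early excess that appears only in unperfused septic brains would suggest that flushing had been removing the first stage. If both preparations turn positive together, your original estimate gains support, although a section can still miss a brief event.

Washout is a likely explanation for missing early clots, but it has not been tested directly, and immersion fixation needs piloting for this purpose. Rat brains are thicker than mouse brains, so check that the centre fixes properly and that sham background is manageable before committing the cohort.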